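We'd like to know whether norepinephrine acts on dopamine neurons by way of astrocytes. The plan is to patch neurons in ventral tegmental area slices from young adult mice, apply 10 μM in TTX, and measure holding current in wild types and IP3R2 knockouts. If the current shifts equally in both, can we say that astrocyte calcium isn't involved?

You would be ruling out an intermediary without watching whether it had stopped. A partly disabled relay may still pass its message, leaving the downstream result unchanged.

Your relay is the astrocyte, and in this region around 90% of knockout somata can still respond, probably through remaining IP3 receptors. Their sustained rise reaches only about a third of the wild-type peaks, but might suffice, so you could discard a real mechanism.

Image the astrocytes under your recording conditions. Start with wild types, because labs inexplicably find anything from near-universal responses at your dose to none evident at 40 μM. If yours respond, compare knockout amplitude, area and shape against a fixed pre-drug baseline. Should a plateau remain, equal currents can't exclude astrocytes, and astrocyte-specific knockdown of α1 receptors would be the more direct test.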